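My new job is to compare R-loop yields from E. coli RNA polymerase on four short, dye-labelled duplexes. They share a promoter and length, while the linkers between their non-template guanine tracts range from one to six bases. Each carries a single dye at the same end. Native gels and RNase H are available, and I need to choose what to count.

Unequal loading would be most people's concern, but with one dye per molecule I can normalise within each lane.

What matters more is that I'm varying the target's shape. A probe that favours one shape will turn that variation into apparent loss. Hybrid fly ovaries can seem to lack germ cells simply because the antibody sees only one parent's version of a marker.

If I count what RNase H removes, my short-linker constructs could read falsely low. With T7 polymerase, R-loops bearing short-looped G-quadruplexes can partly escape mild digestion, probably through their stability. Other labs' findings vary and my polymerase differs, so I'll check time courses at 25 and 37 °C.

I'll count undigested R-loop bands, including both if two appear. After confirming that the analogues support transcription, I'll look for both to vanish with ITP and only the slower with 7-deaza-GTP. Anything migrating with my quadruplex-only marker stays uncounted without further evidence.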